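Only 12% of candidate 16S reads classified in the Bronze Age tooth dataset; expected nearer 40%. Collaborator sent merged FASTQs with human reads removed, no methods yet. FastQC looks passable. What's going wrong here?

My best bet is that the reads are too short to classify. Bronze Age fragments are often only 30 to 50 bases long, enough to be flagged as 16S but rarely enough to assign, and FastQC won't treat that as a fault. Plot classification rate against length. If reads above 70 bases approach 40%, that largely explains it.

If long reads fail too, BLAST about 100 failures against nt. Eukaryotic rRNA or repeats would mean your candidate filter is too loose, so tighten it and remove low-complexity reads. Adapter hits call for retrimming. Good bacterial hits point to damage or the classifier, so trim two or three bases from each end, check that both strands are searched, and try current SILVA. Running a familiar dataset alongside will expose a pipeline fault.

Ask your collaborator now whether the libraries were enriched for human DNA, since removing human reads hides the evidence. Whole-genome capture can roughly halve 16S assignment in calculus, and cut it further in dentin, while candidate counts look normal. The reason is unclear, so check by running a few libraries from before and after capture through the same pipeline. Ask also about UDG treatment, whether "merged" means collapsed pairs, and whether this is dentin or calculus. Dentin is often dominated by poorly characterised soil organisms, so a 40% expectation from calculus may not apply.

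If length is the limit, profile all the reads with Kraken2 or MALT instead. If the libraries were captured, calculus phylum proportions may still be usable, but request pre-capture data or aliquots before trusting finer abundances.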